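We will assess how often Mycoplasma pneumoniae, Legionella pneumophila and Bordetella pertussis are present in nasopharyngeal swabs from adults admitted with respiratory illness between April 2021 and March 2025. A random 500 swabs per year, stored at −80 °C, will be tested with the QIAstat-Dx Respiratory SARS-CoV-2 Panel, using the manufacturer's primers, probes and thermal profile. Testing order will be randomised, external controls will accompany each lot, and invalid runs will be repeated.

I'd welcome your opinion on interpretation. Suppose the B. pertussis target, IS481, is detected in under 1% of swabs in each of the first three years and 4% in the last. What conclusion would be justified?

Your counts would rise from fewer than five positives a year to about twenty, so I would ask what could produce that between the patient and the readout.

At the swab, adults presenting late may have little bacterial DNA left, which lowers detection in every year. What is collected should keep well at −80 °C, and randomised testing protects against lot effects. At amplification, binding-site mutations could hide infections, but they would have to conceal about three quarters of the earlier cases and then disappear. B. pertussis varies little and carries over two hundred copies of IS481, so a mutation in a few copies would hardly matter. I would dismiss that explanation.

At the final step, an IS481 signal is labelled B. pertussis, although B. holmesii and some B. bronchiseptica also carry the element. They could account for occasional positives, but explaining the rise would take roughly fifteen extra cases of normally uncommon organisms. Pertussis is much likelier, particularly as your last year coincides with its widespread 2024 resurgence. Testing residual material from the positives for a pertussis-specific target and hIS1001 would firm up the species, though weak positives may miss a single-copy target.

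You could conclude that IS481 detection among sampled adult respiratory admissions rose at least fourfold as observed, to 4% (95% interval roughly 2.5–6%) in 2024–25, most likely reflecting increased B. pertussis circulation. Report it as presumptive B. pertussis unless confirmed. It does not measure community incidence or show that pertussis caused each admission.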